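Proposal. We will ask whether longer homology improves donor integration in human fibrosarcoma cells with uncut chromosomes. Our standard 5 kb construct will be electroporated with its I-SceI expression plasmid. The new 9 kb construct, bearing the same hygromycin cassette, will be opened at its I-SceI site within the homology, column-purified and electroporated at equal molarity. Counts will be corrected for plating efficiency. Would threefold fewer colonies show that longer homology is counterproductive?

Review. One might fear that the larger plasmid kills more cells, but the plating correction covers that.

Less conspicuously, the two constructs enter the cell in different physical states. One stays closed until it is inside, while the other has to withstand delivery already broken. Broken DNA is probably more vulnerable to degradation, and anything lost in transit gets scored as poor performance at the destination.

Here that handicap falls entirely on the 9 kb construct. It could look worse while being just as good, and you might discard a useful design.

In the one fibrosarcoma line for which this is known, a circular donor cleaved within the cell outyields its own pre-cut form by about 2.5 to 3 times. Your supposed result could thus arise with no effect of length at all. Scoring targeted clones would not rescue the comparison, because pre-cut donor may produce none. Unequal total DNA may account for some of the gap, and your design has that imbalance too.

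Please deliver both donors as circles with nuclear-localized I-SceI. Start from 10 micrograms of the larger donor and about 13 micrograms of expression plasmid in 0.8 mL, keep the donors equimolar, and make up the mass with empty vector. Include each uncut donor without nuclease. If you also score an edit, put it about 1 kb from the cut, on the same side in both constructs, because closer edits are often lost.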